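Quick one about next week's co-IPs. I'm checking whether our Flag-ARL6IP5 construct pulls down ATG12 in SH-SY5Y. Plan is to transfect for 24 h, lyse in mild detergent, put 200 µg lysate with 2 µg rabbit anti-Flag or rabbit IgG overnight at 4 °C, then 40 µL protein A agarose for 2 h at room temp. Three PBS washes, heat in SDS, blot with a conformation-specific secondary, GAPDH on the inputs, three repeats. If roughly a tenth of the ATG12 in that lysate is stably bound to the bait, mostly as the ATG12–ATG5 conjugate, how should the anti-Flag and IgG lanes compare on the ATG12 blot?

You should see a clear band at about 55 kDa in the anti-Flag lane and little or nothing there in the IgG lane. That's the ATG12–ATG5 conjugate, which is covalent and survives heating in SDS. Free ATG12, at around 15 to 20 kDa, will be faint or absent.

A tenth of the ATG12 in 200 µg equals what's in 20 µg of lysate, so with full recovery and the whole eluate loaded, the band would match a 10% input. Expect somewhat less after incomplete capture and washing, but a stable complex should tolerate your incubations and three PBS washes. Rabbit heavy chain runs close by at about 50 kDa, but your conformation-specific secondary largely ignores denatured IgG, so it shouldn't obscure the difference.

Overexpression could drive binding that wouldn't occur at native ARL6IP5 levels, but that would only matter for a claim about the endogenous protein. You're asking whether the construct pulls down ATG12, and with that much bound, it should do so in all three repeats. Go ahead as planned.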